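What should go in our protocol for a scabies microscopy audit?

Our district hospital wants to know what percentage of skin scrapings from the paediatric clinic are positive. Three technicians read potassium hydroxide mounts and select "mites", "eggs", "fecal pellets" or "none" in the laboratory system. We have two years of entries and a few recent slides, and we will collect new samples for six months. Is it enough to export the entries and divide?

**Best answer:** Many scabies scrapings hold only pieces of mites or eggs, because the blade slices through mites and hatching ruptures shells. With your menu, those slides can end up under "none" even after a careful search. You could lose up to about a third of positives, or fewer if pellets are also present or your technicians already count pieces.

1. Train all three technicians with reference images, and have them scan each entire mount at 100×.

2. Expand the menu to five separately recorded findings. This is the change that matters most.
   - A mite has its mouthparts and most of its body in one field.
   - An egg has an unbroken shell.
   - A mite fragment is a piece bearing mouthparts, a leg alone, or a body piece, which may show just one long bristle or a few spines.
   - An eggshell fragment is a split shell still joined (often in a V), a boat-shaped half, a narrow sliver or an irregular scrap.
   - Pellets qualify only in piles, and need two experienced readers to agree if nothing else is found.

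3. Photograph slivers and scraps and get them read again before disposal, since artefacts look similar.

4. Divide slides with any accepted finding by all slides examined. Repeat using only mites, eggs and pellets. The gap is what fragments contribute.

5. Recalculate without positives that depend solely on slivers or scraps, to see how much they matter.

6. For the older entries, ask how pieces were handled and reread the slides you kept. If pieces were consistently counted, this undercount does not apply. Otherwise, label the percentage you cannot recheck "with mites, eggs or fecal pellets recorded" and call it a lower bound. Say that the rest had none of those recorded and that fragments had no separate entry.

Don't scale up the old figures. The evidence for the size of the loss is narrow and lacks independent verification, so rely on step 4. Finally, a child can have scabies with all five findings absent.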